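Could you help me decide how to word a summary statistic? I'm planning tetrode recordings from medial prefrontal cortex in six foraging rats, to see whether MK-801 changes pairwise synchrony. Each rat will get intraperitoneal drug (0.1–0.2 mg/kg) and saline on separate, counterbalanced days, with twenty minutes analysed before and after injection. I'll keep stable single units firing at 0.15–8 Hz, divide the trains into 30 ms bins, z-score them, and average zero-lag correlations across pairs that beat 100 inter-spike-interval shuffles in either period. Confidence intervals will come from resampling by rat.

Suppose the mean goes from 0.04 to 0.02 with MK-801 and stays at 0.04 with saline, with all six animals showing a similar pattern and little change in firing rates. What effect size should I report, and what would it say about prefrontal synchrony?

I first want to know whether correlations this small are resolvable. Twenty minutes gives 40,000 bins, so the sampling error is roughly 0.005 per pair. Two cells firing at 2 Hz would share about 144 coincidences by chance, give or take 12, and correlations of 0.04 and 0.02 would add about 96 and 48. Both are measurable, although the slowest pairs will be noisy. With firing rates steady, a loss of spikes cannot explain the fall.

Could selecting significant pairs manufacture it? Choosing on baseline alone would invite regression to the mean, but accepting either period is symmetric, provided the same pairs enter both averages. Selection bias should be a few thousandths for marginal pairs, against a change of 0.02, and saline undergoes the same selection without falling.

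I also wonder about the 30 ms window. Correlation depends on bin width, and coincidences could leave a bin if their timing broadened. Halving it that way would take a spread of tens of milliseconds, which would itself be a real loss of synchrony at this scale. The same bins apply throughout, so the comparison is fair. They do include slower shared rate fluctuations and cannot isolate millisecond coordination, so I would name the timescale.

I would report the saline-adjusted change of −0.02 as the effect size, with its rat-level confidence interval, and give the 50% reduction alongside it. My wording would be: “Among pairs significantly correlated in either period, MK-801 halved the mean zero-lag spike-count correlation in 30 ms bins, from 0.04 to 0.02, while it remained at 0.04 with saline (difference in change −0.02, 95% CI [lower, upper]).” That supports reduced pairwise prefrontal synchrony at this timescale, consistent across all six rats and with little change in firing rate.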